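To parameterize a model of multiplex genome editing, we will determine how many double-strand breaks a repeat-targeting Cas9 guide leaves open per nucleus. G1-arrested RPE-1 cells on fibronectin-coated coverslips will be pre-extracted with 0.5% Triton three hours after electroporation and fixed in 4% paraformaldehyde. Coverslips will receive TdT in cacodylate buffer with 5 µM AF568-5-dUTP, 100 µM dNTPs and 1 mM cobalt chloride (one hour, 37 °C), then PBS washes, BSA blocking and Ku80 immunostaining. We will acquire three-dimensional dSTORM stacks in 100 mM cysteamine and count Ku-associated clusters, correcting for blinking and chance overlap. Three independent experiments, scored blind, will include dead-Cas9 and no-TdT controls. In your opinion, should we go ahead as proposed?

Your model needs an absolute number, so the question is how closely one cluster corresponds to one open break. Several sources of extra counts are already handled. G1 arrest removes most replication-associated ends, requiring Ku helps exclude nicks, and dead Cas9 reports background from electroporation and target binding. None of those safeguards measures missed breaks. Some loss from protein-covered ends or merged clusters is hard to avoid and should be stated with the result, but you can control the tailing reaction. Is there any evidence that it labels every end it can reach? With 5 µM dye-dUTP against 100 µM dNTPs, most additions will be dark. A sufficiently long tail would still pick up a dye, so the ratio raises a doubt without settling it.

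The rest comes from a small amount of experimental data on counting breaks with TdT rather than from deduction. Apoptosis-style conditions, with plentiful natural dNTPs and an hour's incubation, lose signals. The likely reason is that the enzyme adds dye nucleotides far more slowly, leaving some tails without any. The shortfall has not been well quantified, but your controls would look clean and all three experiments would share it, making cutting seem weaker than it is.

Don't proceed with this recipe. Use 50 µM AF568-dUTP and 10 µM total dNTPs, and extend the reaction to roughly 12 hours at 37 °C, humidified and dark. Check neighbouring dNTP concentrations and times on identically electroporated cells, and collect the model's data where background-subtracted counts stop rising.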